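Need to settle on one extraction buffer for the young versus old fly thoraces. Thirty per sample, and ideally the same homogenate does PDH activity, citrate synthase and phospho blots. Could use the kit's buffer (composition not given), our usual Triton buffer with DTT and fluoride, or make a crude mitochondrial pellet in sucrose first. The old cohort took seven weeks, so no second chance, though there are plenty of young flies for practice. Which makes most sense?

I'd use your Triton buffer on whole thoraces, adding a PDH kinase inhibitor. A mitochondrial pellet gives phosphorylation time to drift and may recover old, fragile mitochondria less well. The kit buffer is the better choice only if the kit uses antibody capture or your buffer fails in practice, and it would need the inhibitors too.

Start with 50 mM HEPES or Tris at pH 7.5, 0.1 to 0.2% Triton, 1 mM EDTA, 20 mM fluoride, 5 mM dichloroacetate and protease inhibitors. Leave out the DTT, because it reacts with DTNB in the citrate synthase assay and reduces the tetrazolium dyes in many PDH kits. It could also hide an age difference by reversing cysteine oxidation, which can inhibit human PDH independently of phosphorylation. That may not hold everywhere, especially in flies, so if you read NADH directly, check aliquots from both ages with and without DTT added back.

Homogenize thirty thoraces in about 300 µL on ice and immediately put the blot portion into hot SDS sample buffer. Spin the rest gently, assay PDH straight away and freeze aliquots for citrate synthase and protein.

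Rehearse the whole procedure on young flies, comparing your buffer with the kit's. Check that rates scale with input, that background without pyruvate is low and that the phospho signal survives your handling time. If snap-frozen thoraces perform as well as fresh, freeze the old cohort in separate tubes and process them alongside young ones over two or more runs, so one bad plate can't cost you seven weeks.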